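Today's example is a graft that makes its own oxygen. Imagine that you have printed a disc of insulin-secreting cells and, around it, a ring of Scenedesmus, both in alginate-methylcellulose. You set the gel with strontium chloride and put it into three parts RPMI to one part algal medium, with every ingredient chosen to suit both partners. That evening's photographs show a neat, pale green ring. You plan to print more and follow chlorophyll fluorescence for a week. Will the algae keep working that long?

Algae that look normal on printing day may already be on their way to dying. Passing directly from strontium into an RPMI-based medium can kill printed Scenedesmus over several days, however compatible the recipe seems. Your photographs cannot reveal that.

What matters is the first liquid after crosslinking. For the next print, allow ten minutes in 70 mM SrCl₂, drain it, and immediately submerge everything in the algae's TRIS-phosphate medium, or TP. Make this with 0.75 g/L sodium nitrate instead of ammonium chloride to spare the mammalian cells. Wait five minutes, and only then change to your blend. Please write down that time, because a quick rinse rescues very little.

Nobody knows why this works, or whether plain buffer would do, and the evidence covers only one strain. So check soaked and unsoaked prints against algae kept in TP on days one, four and seven. Calculate photosynthetic yield as (Fm′ − F)/Fm′, where F is steady fluorescence in the light and Fm′ is the saturating-pulse maximum. Allow the soaked rings four to seven days to catch up.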